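Stretch an isolated mouse muscle in buffer containing glucose and amino acids, and its growth signals switch on, but protein synthesis doesn't detectably rise. Use complete culture medium and you get both. Extra nutrients are possibly responsible, though nobody knows which.

Now take mouse pups separated from their mothers and weaned early. On recovery gel they are small and high in stress hormone, while on moist chow they are nearly normal. The gel possibly malnourishes them. Food that seemed adequate hides one effect and creates another.

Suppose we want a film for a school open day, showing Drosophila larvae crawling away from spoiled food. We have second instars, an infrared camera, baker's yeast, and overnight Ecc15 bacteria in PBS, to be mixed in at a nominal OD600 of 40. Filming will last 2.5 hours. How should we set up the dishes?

Ask who has to perform, and what they are living on, because anything underfed may fall short of its abilities. Here the bacteria must perform first, and yeast is their seemingly adequate ration. As with the muscle, we risk losing an effect. Choose clear agarose for a beautiful picture, and we will film larvae staying put.

For Ecc15, the plate helps make the food repellent. These stationary-phase cells apparently need fresh nutrients to get their metabolism going, and the paste won't do it alone. So pour LB agar, put down 100 µL of mixture, wait 30 minutes, and only then add the larvae and start filming.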